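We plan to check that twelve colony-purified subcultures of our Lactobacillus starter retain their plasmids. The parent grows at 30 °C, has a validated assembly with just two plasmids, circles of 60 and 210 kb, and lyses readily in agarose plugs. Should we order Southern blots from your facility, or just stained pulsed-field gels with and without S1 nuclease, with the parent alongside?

Poor lysis is the usual concern with lactobacilli, but your strain opens readily.

You would be identifying plasmids by position, which fails when different molecules run together. In particular, a circle released from the well by S1 can hide in the band of a similarly sized plasmid, making two look like one. That requires similar lengths, however, and your validated inventory contains only two plasmids, 150 kb apart. Once opened, each has its own place on the gel.

Order the stained gels. We'll use a ladder spanning both sizes, compare each S1-treated lane with the parent's, and score the 60 and 210 kb bands as present or absent.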